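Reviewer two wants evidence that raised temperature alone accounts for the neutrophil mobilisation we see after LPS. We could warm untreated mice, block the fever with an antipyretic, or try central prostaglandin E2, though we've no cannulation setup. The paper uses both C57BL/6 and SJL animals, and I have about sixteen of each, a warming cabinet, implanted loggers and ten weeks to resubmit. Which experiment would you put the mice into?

I'd put them into warming without LPS, because that directly tests whether temperature is sufficient. Antipyretics ask whether fever is necessary and also alter prostaglandin signalling, while central PGE2 brings new surgery and its own autonomic effects.

Use eight warmed and eight sham mice per strain, balanced for sex. Reproduce each strain's LPS temperature curve, matching peak, duration and time of day. Start the cabinet around 35 to 36 °C for C57BL/6 and 33 °C for SJL, and adjust using two mice per strain first, stepping up only after body temperature levels off. Strains can need settings several degrees apart, so SJL may or may not tolerate the C57BL/6 one. If your loggers don't read live, use rectal checks for that pilot.

Take small blood samples a few days beforehand and at your paper's main time point, and measure absolute neutrophil counts. Include corticosterone, since stress also mobilises neutrophils, and give shams identical handling. If your protocol allows, swap treatments after two weeks so each mouse is its own control, then finish with LPS versus saline as a positive control, collecting marrow too. That fits in about six weeks. Watch SJL males for fighting, as wounds will raise counts.

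Expect warming to reproduce only part of the response at most, since LPS mobilises neutrophils through cytokines and chemokines too. If so, report the effect with its confidence interval and soften the claim to temperature contributing, or being insufficient alone. I'd choose the antipyretic only if your central claim is that fever is required.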